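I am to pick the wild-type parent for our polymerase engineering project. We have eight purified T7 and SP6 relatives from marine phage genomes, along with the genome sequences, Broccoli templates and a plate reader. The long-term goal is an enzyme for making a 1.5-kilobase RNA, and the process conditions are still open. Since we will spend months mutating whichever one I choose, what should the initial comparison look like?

The main thing is to see each enzyme at pH 6.5 as well as 7.5. Some polymerases of this kind give roughly two to six times more aptamer fluorescence at the lower value. With only T7 buffer, I could be choosing a parent from badly understated numbers.

First I need promoters that the enzymes recognise, which can count for as much as pH. Where a genome shows promoter-like motifs, I'll build their consensus and a few variants.

Next I'll transcribe the 240-nucleotide Broccoli aptamer for 4 hours at 37 °C with 10 µM DFHBI-1T, running all eight and T7 at both pH values. Tris is a poor buffer below 7, so I need one that holds the lower setting.

I mustn't try to infer 6.5 from its neighbours. Most of the gain is gone at 7, and at 6 an enzyme may retain or lose most of its peak. If I want full curves, I'll go from 6 to 9 in half units. Each candidate's better signal will determine the shortlist.

Then I'll transcribe the 1.5-kilobase template with the finalists, side by side at measured pH 6.5 and 7.5 in one buffer spanning both. I'll start with Bis-Tris propane and compare full-length RNA from equal volumes on a denaturing gel, with a standard T7 reaction beside them.

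Is this sure to give me a better parent? I can rely on the two-pH screen to expose signal near 6.5 that the standard screen would miss. Whether that changes the ranking or gives more of our RNA isn't established, and Bis-Tris propane is only a first try that may need adjusting. I do know that the enzymes with this peak still trail standard T7 reactions on mRNA-length templates. I'll choose the parent from the gel and keep T7 making our RNA until a variant catches up.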